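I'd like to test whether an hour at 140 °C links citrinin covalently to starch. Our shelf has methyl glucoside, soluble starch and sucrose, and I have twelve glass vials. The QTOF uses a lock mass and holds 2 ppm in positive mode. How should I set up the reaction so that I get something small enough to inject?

Mass drift is the usual fear when hunting unknowns, but 2 ppm is ample.

The risk lies in letting the instrument's need for small molecules choose your reactant. A miniature version of a polymer may react along another route, leaving you with an accurate analysis of the wrong chemistry.

On your shelf, that miniature is methyl glucoside. It breaks citrinin down with no more than traces of identifiable conjugate, for reasons still unknown, so it invites a false negative.

React the polymer first and shorten it afterwards. Combine 100 mg soluble starch, 100 µL water and 200 µg citrinin in acetonitrile, dry overnight, and heat uncapped. Run triplicates, plus each reactant separately. Digest with 100 µL heat-stable α-amylase in 2 mL water (95 °C, 30 minutes), clear an aliquot with four volumes of acetonitrile, spin, and dilute to 40% acetonitrile. Very little intact ester appears, so subtract CO₂ as well as water and target m/z 369.154 and 531.207.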